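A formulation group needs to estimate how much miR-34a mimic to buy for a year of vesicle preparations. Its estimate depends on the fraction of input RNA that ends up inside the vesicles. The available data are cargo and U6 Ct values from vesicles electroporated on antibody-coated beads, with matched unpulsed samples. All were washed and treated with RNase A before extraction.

Start with what gets extracted. A pulsed tube contains loaded cargo, L, plus bead-adsorbed cargo that survived cleanup, B. An unpulsed tube contains roughly B. Dividing pulsed signal by input therefore overstates efficiency and understates the purchase.

Template quantity scales as E^(−Ct), where E is amplification per cycle. Taking ΔCt as unpulsed minus pulsed and correcting for vesicle recovery gives

R = E_cargo^ΔCt_cargo / E_U6^ΔCt_U6 ≈ (L + B)/B.

The loaded share of pulsed signal is thus about 1 − 1/R. When B dominates, R approaches one and Ct noise overwhelms that share. B must be reduced physically, and harsher cleanup does little.

Repeat the measurement, incubating the vesicle-beads with 25 µg/mL poly(A) for 5 minutes at room temperature before adding mimic. Confirm that B falls. Then seek a larger L by comparing 0, 1 and 3 kV/cm in identically blocked and stored samples. The highest is likely best, though support comes from one system.

Pulse-induced aggregates can masquerade as L, so confirm encapsulation with detergent plus nuclease. Then estimate efficiency as calibrated pulsed copies times (1 − 1/R), divided by input copies.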